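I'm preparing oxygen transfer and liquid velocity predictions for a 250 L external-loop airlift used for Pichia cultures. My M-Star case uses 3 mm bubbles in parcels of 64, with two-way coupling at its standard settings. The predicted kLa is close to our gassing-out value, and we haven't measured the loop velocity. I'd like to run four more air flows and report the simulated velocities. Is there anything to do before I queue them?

Yes, check the third-law coupling exponent and set it to 1. M-Star's default has been 0.5, which scales a parcel's force by the square root of its bubble count. Your 64 bubbles then push like eight, costing roughly half the circulation. Matching kLa won't reveal this, because bubbles linger in the slower loop and maintain the interfacial area.

Rerun, then compare mean velocity, holdup and kLa separately with one case tracking every bubble. Velocities should agree at pilot scale. In an industrial vessel, an exponent of 1 can become unstable, so recheck before scaling up.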